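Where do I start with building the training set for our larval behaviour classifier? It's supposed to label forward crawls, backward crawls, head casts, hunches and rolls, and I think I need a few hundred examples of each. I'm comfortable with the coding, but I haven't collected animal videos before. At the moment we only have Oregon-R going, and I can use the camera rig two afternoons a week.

Start with a pilot afternoon working out how to evoke each behaviour. Undisturbed larvae give plenty of forward crawls and head casts, but few reversals or hunches and essentially no rolls. Oregon-R will do all five.

Rinse feeding third instars, put five to ten on 2% agar and let them settle for a minute. Film at 30 fps or more, with at least 50 pixels along the body, using the lighting and magnification of your eventual experiments. A few three-minute movies should cover crawls and casts.

Then work with single larvae. Touch the head with an eyelash for hunches and backward crawls. For rolls, touch the side of the mid-abdomen with a probe at about 46°C, or give a quick poke with a roughly 50 mN filament. If the tools confuse your tracker, try air puffs or speaker vibration for hunches and bright blue light for reversals. Include failed stimulations so the classifier can't learn that a probe means a roll.

If backward crawls stay scarce, tie a single filament of dental floss snugly around the thorax and leave it on, since the constriction induces repeated backward waves. The tie is visible and may alter speed, so mix these clips with untied reversals and test only on untied larvae.

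Allow three or four weeks, mostly for rolls, setting up lays four days before each session at 25°C. Take only a few events per animal, and label starts and ends in BORIS using written definitions and an "other" class. Split training and test sets by larva, and run the pilot movies through your whole pipeline before collecting more.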